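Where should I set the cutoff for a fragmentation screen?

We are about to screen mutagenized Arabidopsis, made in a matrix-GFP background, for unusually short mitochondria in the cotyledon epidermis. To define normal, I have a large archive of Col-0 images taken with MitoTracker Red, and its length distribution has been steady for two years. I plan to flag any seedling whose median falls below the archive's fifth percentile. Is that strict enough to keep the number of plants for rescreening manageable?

Replace the reference population before choosing a percentile. MitoTracker Red can make mitochondria look longer than they do with a matrix reporter. If it did so in your archive, ordinary unstained seedlings will seem fragmented and could swamp your rescreen. Two steady years cannot rule this out, since the dye was there throughout.

1. Grow the unmutagenized GFP parent beside the screening plants and image it without dye. This is the essential change.
2. Keep to the epidermis and standardize lighting. A few hours of high light can lengthen leaf epidermal mitochondria while those in the mesophyll stay round.
3. Use your screening segmentation to obtain a median for each parent seedling, and set the cutoff from those values. The fifth percentile will flag about one normal plant in twenty, so go lower if that exceeds your capacity.

If you also want to use the dye, validate it. Support for this bias is narrow, and there is no established conversion factor or safe dose.

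4. Divide parent seedlings between your archive's staining protocol and a mock version with the same solvent, incubation, washes and time under the coverslip.
5. Segment GFP identically in both groups and average the seedling medians in each. Compute percentage bias as 100 × (stained / mock − 1), bootstrapping whole seedlings for a confidence interval. A positive bias points to a change in the organelles themselves.
6. Overlay red and green outlines in stained cells. Larger red outlines suggest a labeling or imaging artifact. Matching outlines are inconclusive, because true elongation affects both.
7. If there is bias, use less dye for less time and repeat. Accept the protocol only when the interval excludes shifts that would materially change which plants you flag.

Confirm your best hits by crossing in an outer membrane reporter, since matrix GFP can have effects of its own. Examine surprising shapes by electron microscopy of dye-free tissue, allowing for thin sections understating length.

The archive may still help reveal severe fragmentation in identically stained plants, but it should not set this screen's threshold.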